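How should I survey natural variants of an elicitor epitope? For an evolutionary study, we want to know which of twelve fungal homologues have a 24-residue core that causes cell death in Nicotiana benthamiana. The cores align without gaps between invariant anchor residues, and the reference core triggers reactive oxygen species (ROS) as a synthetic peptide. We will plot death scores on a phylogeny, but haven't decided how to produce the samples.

People will ask whether you are comparing equivalent regions, but the anchored, gapless alignment covers that.

Think instead about what a zero means when a small part is tested outside its parent molecule. It can reflect the form of the sample as easily as its sequence, probably because unsupported fragments are fragile or floppy. Activity in a different assay doesn't rule this out.

Free elicitor peptides can give ROS without killing, even where the same segment kills on a carrier. This is known from just one family, but if yours behaves similarly, your tree would show evolutionary losses that never occurred.

Produce all twelve as uncleaved fusions to His-tagged maltose-binding protein (MBP), and use synthetic versions for ROS. First compare the reference core in both formats. Test the fusions at a common dose well above the full-length reference's half-maximal concentration, such as 1 µM against 20 nM, with that protein's fusion and identically purified MBP on every leaf. Enter a zero only when a fusion of the correct mass resembles MBP in three independent experiments while the full-length control kills. Label the trait as death caused by the fused core at that dose.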